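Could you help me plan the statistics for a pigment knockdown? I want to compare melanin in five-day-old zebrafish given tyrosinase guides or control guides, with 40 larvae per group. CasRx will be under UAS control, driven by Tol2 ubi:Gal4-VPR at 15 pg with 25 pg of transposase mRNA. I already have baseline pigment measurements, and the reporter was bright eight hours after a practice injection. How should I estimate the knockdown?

Move both groups to QF-VPR and QUAS:CasRx first. Despite that early glow, sustained body-wide Gal4-VPR at your dose will probably leave nothing to measure. Its DNA-binding domain is much more harmful than QF's, which most embryos tolerate with VPR attached. Scaling up would likely select weak expressers and understate knockdown.

Thresholds are not widely replicated, so try 1 to 15 pg with transposase, checking day-five health and pigment loss. For each group, inject 40 divided by the healthy, reporter-positive proportion, plus extra. Then estimate pigment reduction within each clutch as one minus the ratio of targeted to control melanin.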